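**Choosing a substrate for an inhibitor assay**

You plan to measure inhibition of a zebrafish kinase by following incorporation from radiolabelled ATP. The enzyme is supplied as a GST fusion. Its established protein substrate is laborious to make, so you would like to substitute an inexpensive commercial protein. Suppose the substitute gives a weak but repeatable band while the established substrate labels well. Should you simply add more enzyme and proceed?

**What to suspect.** The weak band may depend on the fusion preparation. This happens with human VRK1, whose radiolabelling of free histone H3 falls below detection on GST removal even though labelling of its established substrate, BAF, is unaffected. It is not established whether your zebrafish kinase behaves similarly, so test it before optimising. Adding more of the same enzyme cannot tell you whether the kinase alone would give the band.

**What to do.**

1. Obtain the kinase without GST, either by cleavage and clean-up or as a His-tagged or FLAG-tagged version.
2. Bring it and the fusion to the same molar concentration. Equal masses won't do, because GST adds to the protein's weight.
3. Run four reactions together, pairing each enzyme with each substrate, and keep the signals below saturation.

**How to choose.** If both forms label the substitute comparably, go ahead and optimise with the fusion. If the GST-free form keeps its normal activity but loses the substitute's band, that band depends on the GST preparation, and you should build the inhibitor assay on the established substrate.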